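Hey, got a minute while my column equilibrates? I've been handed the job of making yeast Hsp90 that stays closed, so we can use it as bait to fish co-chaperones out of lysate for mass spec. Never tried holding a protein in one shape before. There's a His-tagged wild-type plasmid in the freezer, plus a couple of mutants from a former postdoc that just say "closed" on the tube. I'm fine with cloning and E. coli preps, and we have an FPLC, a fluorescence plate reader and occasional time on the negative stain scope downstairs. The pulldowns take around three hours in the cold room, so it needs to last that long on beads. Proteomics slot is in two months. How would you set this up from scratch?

I'd use AMP-PNP to close it, and compare wild type with those mutants. Sequence them today: A107N favors lid closure and E33A blocks hydrolysis, but neither guarantees closure without nucleotide.

- Spend the first two weeks purifying dimers by nickel and gel filtration, and cloning those two mutants if you lack them.
- Close about 10 µM protein with 2 mM AMP-PNP in 40 mM HEPES pH 7.5, 150 mM KCl and 5 mM MgCl2 for an hour or two at 30 °C, since closing is slow in the cold. Try E33A with ATP too.
- Count compact versus V-shaped dimers by negative stain against an apo control, then repeat after a three-hour mock pulldown and elution. Take whichever stays most closed.
- Pilot real pulldowns by week five. Desalt the lysate to remove ATP and ADP, then keep 1 to 2 mM of your chosen nucleotide plus magnesium in the lysate and washes. Enrichment of Sba1, which prefers the closed state, is your positive control.

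If it reopens, try A107N with AMP-PNP and a shorter incubation, then N-terminal coiled-coil fusions that hold the N domains together. Adding Sba1 also stabilizes closure, but competes with partners you want.

For mass spec, run closed, apo and beads-only samples in triplicate. Nickel beads collect plenty of yeast proteins, so add a Twin-Strep tag while you're cloning.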